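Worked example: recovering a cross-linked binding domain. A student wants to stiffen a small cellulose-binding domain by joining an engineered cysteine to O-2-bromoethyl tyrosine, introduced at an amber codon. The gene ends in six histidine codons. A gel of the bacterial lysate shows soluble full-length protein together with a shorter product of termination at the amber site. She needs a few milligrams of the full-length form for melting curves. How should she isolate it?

Nickel capture through a C-terminal His tag is the standard way to exclude truncated chains, but it can yield dimers and oligomers when the staple uses chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. Such proteins are better made untagged, purified by ion exchange and incubated near pH 8.5 before assessment. This domain instead contains O-2-bromoethyl tyrosine, a less reactive residue that is compatible with His tags. The student should therefore keep her construct. She binds the clarified lysate to nickel resin, washes, elutes with imidazole, exchanges the buffer and confirms stapling by intact mass.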